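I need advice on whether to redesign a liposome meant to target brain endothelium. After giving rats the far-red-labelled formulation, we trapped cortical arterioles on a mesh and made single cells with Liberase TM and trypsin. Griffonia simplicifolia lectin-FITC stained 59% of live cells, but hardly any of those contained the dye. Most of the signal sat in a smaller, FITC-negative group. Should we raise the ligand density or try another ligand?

Keep the formulation for now, because it may already be reaching its target. In rat arterioles dissociated this way, the lectin-binding majority is probably vascular smooth muscle, and CD31-positive endothelium falls among the unstained cells. Borrowing the mouse brain interpretation could make successful delivery look like failure.

Repeat the measurement with lectin-FITC, anti-CD31-PE, a viability dye and anti-CD11b on its own fluorophore. That separate channel matters because perivascular macrophages can also take up liposomes. Include an undosed rat to set the far-red threshold.

Inspect lectin against CD31 first. This pattern has limited support and has not appeared in every lab, so verify that your populations really are distinct. If they overlap substantially, do not assign either identity from lectin. You can confirm muscle by sorting the lectin-only cells and testing for enriched Acta2 and Myh11.

Next, gate live CD31-positive, CD11b-negative singlets. Endothelial uptake is 100 times the dye-positive cells in that gate divided by all cells in it. Consider a redesign if that value is low or uptake is mainly myeloid.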